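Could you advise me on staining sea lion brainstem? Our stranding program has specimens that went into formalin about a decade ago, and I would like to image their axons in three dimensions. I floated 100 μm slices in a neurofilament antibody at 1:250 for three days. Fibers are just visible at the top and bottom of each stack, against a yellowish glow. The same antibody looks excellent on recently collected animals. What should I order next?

Most people would buy another clone or try antigen retrieval, assuming the epitope has gone. Yet fibers at both faces suggest that it survives and too little antibody reaches the interior. I would keep your antibody and renew it twice.

Take new slices and leave them in phosphate-buffered saline under a 30-watt ultraviolet lamp for 18–24 hours to lessen the glow. Give them half an hour in 0.3% Triton X-100, followed by two hours with 2% horse serum included. Now run three consecutive 72-hour primary incubations, shaking at 4 °C, each in a newly mixed 1:250 dilution. After washing, use two fresh batches of secondary, two hours apiece at room temperature.

This advice rests on mostly qualitative experience with human brain, and renewal has no proven advantage over one equally long soak. Check it on neighboring slices given one, two or three incubations, plus controls without primary. With microscope settings fixed, plot background-subtracted brightness through each slice and look for the central trough to fill. Order another clone only if the third incubation fails.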